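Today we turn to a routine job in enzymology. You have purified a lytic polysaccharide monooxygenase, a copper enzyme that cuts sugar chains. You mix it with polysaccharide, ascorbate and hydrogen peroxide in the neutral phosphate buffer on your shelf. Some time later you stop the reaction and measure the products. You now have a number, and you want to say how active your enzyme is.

That number arises from three processes. Ascorbate reduces the copper, the reduced enzyme uses peroxide to make perhaps twenty cuts before needing reduction again, and eventually the enzyme is damaged. In some LPMOs, phosphate slows the first process about tenfold and hastens the last. Yet the initial rate may look normal, because slow reduction matters only when re-reduction cannot keep up. One endpoint cannot untangle this, and no single factor can correct it.

So begin by preparing MOPS as your reference, alongside phosphate and Bis-Tris, at equal pH and temperature.

For a quick screen, titrate 0–500 mM phosphate into MOPS containing 2 µM enzyme, 1 mM 2,6-dimethoxyphenol and 50 µM peroxide, and read initial slopes at 469 nm. Inhibition there does not prove slower polysaccharide cleavage.

Next comes the essential experiment. Record entire curves on polysaccharide in every buffer, by peroxide electrode or rapid quenching. Start near 100 µM ascorbate and 50–100 µM peroxide, and dilute until you resolve the initial slope, to around 50 nM for a fast enzyme. If a curve flattens with peroxide left, add fresh enzyme. A restart tells you the first dose was inactivated.

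Then vary ascorbate from 25 to 800 µM, and vary substrate separately. A buffer gap that opens as either falls points to limiting reduction, although for phosphate that pattern is still an inference. Remember that at high ascorbate, copper released from damaged enzyme can make extra peroxide and flatter your yield.

If you can, measure reduction by anaerobic stopped-flow fluorescence. Plot the observed rate constant against ascorbate, and the slope is k_red. Reduction keeps up when k_red × [ascorbate] greatly exceeds turnover per enzyme divided by cuts per reduction. Slow assays relying on air usually pass that test, so they cannot exclude inhibition.

Finally, report reduction, initial rate and total turnover individually, naming the buffer. The evidence rests on very few enzymes at one pH, and some LPMOs hardly notice phosphate, so test your own.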